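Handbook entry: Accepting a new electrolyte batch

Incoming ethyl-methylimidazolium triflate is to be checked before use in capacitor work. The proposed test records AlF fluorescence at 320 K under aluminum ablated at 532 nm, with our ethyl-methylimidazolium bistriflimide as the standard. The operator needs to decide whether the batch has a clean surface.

The sample and standard have different anions, and even good triflate gives 10–15 times less AlF.

1. Use about 42 J/cm², which makes triflate quantifiable.
2. Alternate batch and standard, and set averaging from their integrated signal ratio, because simulated exposure greatly overpredicts triflate's signal.
3. Investigate purity if that ratio is unexpected. Ordinary weakness persists across independent supplies.
4. Assess cleanliness by another surface technique, because yield alone doesn't establish exposed fluorine.

Never reject a batch merely for being about tenfold dimmer than this standard.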